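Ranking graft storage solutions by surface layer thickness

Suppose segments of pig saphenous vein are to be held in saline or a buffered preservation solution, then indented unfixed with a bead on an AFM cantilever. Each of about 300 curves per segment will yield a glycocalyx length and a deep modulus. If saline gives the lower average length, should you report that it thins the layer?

Possible problem: The average may be following lost coverage. In excised mouse aorta, depleted patches fit as short and about five times stiffer at depth than covered ones, so including them imitates thinning. Their apparent length presumably comes from the model treating the cell's rising stiffness with depth as a brush. Look for the same mixture in pig vein.

Check: Graph deep modulus against length on logarithmic axes. Where two groups appear, expose a matched segment to 5 U/ml hyaluronidase for 2 h. Look for curves transferring to the short, stiff group with little movement of either center. If that does not happen, stain for glycocalyx before interpreting the groups.

Remedy: For groups that pass, try classification first, for example with a two-component Gaussian mixture on the logged values. Count the share of curves in the long, soft group as coverage, and calculate length from that group only.

Decision: Pool segments that show a single long, soft group. Report thinning by saline only if the covered sites themselves are shorter.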